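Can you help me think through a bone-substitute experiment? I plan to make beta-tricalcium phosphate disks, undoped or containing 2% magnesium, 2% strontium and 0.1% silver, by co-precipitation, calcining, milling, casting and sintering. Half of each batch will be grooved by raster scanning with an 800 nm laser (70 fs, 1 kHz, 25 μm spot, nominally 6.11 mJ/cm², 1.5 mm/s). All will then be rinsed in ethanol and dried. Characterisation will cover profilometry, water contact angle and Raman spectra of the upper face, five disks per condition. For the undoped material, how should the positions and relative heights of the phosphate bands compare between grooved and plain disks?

Raman band positions and relative heights reflect the phosphate environments in the crystal, so grooving will change them appreciably only if it transforms a substantial part of the sampled volume.

The main candidate is heating, which could convert beta-tricalcium phosphate to the alpha phase above roughly 1,125 °C or leave an amorphous melt. At 1.5 mm/s and 1 kHz, a 25 μm spot delivers about 17 pulses to each point. The millisecond between pulses lets most heat disperse, and 70 fs ablation carries much of the deposited energy away with the ejected material. Any altered skin is likely to be a fraction of a micrometre thick, whereas ordinary Raman collection samples several micrometres or more of this translucent ceramic, often including untouched ridges. Roughly a tenth of the signal would need to come from transformed material to give an obvious change, so a faint shoulder is the most that is likely. Roughness can change the total light collected, but it affects the bands almost equally in a randomly oriented polycrystal.

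The stated fluence also deserves a check. A value of 6.11 mJ/cm² is roughly a hundred times or more below typical femtosecond ablation thresholds for such ceramics, so it may be a unit error for J/cm². If it is literal, profilometry will show no grooves and the spectrum will be unchanged. At a few J/cm², grooves should form, and the thin-skin argument applies.

The grooved and plain undoped disks should therefore show essentially the same band positions and relative heights. Both should have the strong symmetric stretching pair near 948 and 970 cm⁻¹, bending bands around 400 to 490 and 540 to 630 cm⁻¹, and weaker asymmetric stretches around 1,000 to 1,090 cm⁻¹. Absolute intensity may differ, so the spectra should be normalised before comparison.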